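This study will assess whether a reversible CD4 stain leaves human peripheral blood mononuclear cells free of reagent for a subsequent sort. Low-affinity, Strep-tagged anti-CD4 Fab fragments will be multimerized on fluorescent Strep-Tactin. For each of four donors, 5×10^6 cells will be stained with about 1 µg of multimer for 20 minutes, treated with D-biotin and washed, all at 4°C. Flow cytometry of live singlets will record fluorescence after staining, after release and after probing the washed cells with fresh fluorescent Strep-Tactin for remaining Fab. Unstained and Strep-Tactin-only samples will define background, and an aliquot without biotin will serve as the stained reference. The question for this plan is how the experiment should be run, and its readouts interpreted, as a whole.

Released cells differ from the background controls in having carried Fab, which could have been internalized beyond the probe's reach. At 4°C, however, endocytosis is nearly stopped, and 20 minutes allows little uptake. Internalized multimer would also remain fluorescent after biotin treatment, so it would show in the release reading.

They also differ from the Strep-Tactin-only control in having met biotin. Carryover could block the fresh probe and mimic Fab removal, an error that would not cancel. Thorough washing makes this small: four roughly fiftyfold washes reduce 1 mM biotin to below 1 nM, well under typical probe binding-site concentrations. Confirming that the final wash supernatant does not inhibit fresh multimer staining checks this directly.

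The plan is sound. Cells and buffers should stay cold, with biotin at about 1 mM, large-volume washes allowing time for Fab dissociation, and identical handling of the no-biotin reference. Lymphocytes should be gated separately from the dimmer, more autofluorescent monocytes. The expected result is a bright CD4 population that falls to unstained levels after release and matches the Strep-Tactin-only control on reprobing. Fluorescence persisting after release indicates retained multimer, while signal returning on reprobing indicates residual surface Fab. Background at both steps supports cells being reagent-free, within cytometric detection limits, for the subsequent sort.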